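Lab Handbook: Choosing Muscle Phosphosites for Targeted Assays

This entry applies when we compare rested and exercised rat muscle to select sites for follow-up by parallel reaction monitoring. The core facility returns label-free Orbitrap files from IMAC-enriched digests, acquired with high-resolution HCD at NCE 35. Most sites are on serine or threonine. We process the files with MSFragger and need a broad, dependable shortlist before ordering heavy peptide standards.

The usual search treats phosphate as a variable modification, which predicts intact fragments even though most phosphates dissociate at this energy. Adding labile offsets alongside it recovers only part of the shortfall. Using offsets alone should give about 15% more matches than that hybrid.

1. Take phosphate out of the variable modifications completely. This is the key decision, because intact candidates supply little evidence. They may also raise the score cutoff, although that explanation is untested.
2. Switch on labile mode with offsets of 0, 79.96633, 159.93266 and 239.89899 on S, T and Y. These summed masses cover up to three departed phosphates.
3. Enable delta mass localization and enter −18.01056 as the fragment remainder, since this shift is left when phosphoric acid departs.
4. Leave diagnostic and peptide remainder ions empty, as this search relies on backbone fragments.
5. Keep neutral loss removal on, because ordinary water loss resembles the remainder.
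6. Report mass shifts as variable modifications so later tools can read them. Validate with Percolator and filter to 1% FDR to control false matches.
7. Run PTMProphet in lability mode, because the search cannot position multiple sites. Omit its phosphoric acid neutral loss so water losses do not misdirect it.
8. Count unique peptides and confident sites, since extra spectra often repeat known peptides and do not guarantee better localization.
9. Rank confident sites by their response to exercise. Inspect their backbone and remainder ions before ordering, because a wrong assignment wastes a standard.

The evidence for the size of the gain is limited. If the facility changes instruments or lowers the energy, compare variable-to-offset splits of 3:0, 2:1, 1:2 and 0:3 at a fixed FDR and phosphate limit. Expect hybrids to draw level near NCE 25. Drop the −18 remainder for phosphotyrosine enrichments, and prefer conventional or hybrid searches for electron-based activation.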